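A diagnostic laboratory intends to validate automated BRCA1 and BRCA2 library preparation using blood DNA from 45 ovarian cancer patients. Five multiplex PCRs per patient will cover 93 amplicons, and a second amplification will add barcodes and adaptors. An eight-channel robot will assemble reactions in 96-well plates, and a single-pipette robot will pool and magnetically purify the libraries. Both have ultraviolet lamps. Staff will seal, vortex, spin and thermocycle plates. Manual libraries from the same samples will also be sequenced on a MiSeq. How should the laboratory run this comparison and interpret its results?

Each patient's DNA should be prepared independently by both routes and analysed with the same pipeline, using distinct barcodes for libraries sharing a run. No-template controls should be included, and work before and after PCR kept separate, as usual for amplicon testing.

Could the robots put one patient's sequences under another's name? Ultraviolet lamps would not prevent transfer during a run, but the paired design would reveal any that mattered. Germline variants sit near 50% or 100% of reads, so trace carryover of roughly 1% would not change a genotype. Heavier contamination would skew allele fractions or introduce alleles absent from the manual library, while swaps would generally give discordant genotypes at the common BRCA1 and BRCA2 polymorphisms. Pooling after barcoding cannot ordinarily reassign reads, because they already carry their labels. This risk is therefore covered by the planned comparison.

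The laboratory should set acceptance criteria beforehand, then compare depth across all 93 amplicons, coverage uniformity, allele fractions and every variant call, including benign polymorphisms. Discordant calls should be resolved by Sanger sequencing, since the manual result can also be wrong. Repeating a few samples on another day will establish reproducibility.

If genotypes agree for all 45 patients, every amplicon meets the required depth and the blanks are essentially free of reads, the automated preparation can be accepted as equivalent to the manual method for the variant types represented.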